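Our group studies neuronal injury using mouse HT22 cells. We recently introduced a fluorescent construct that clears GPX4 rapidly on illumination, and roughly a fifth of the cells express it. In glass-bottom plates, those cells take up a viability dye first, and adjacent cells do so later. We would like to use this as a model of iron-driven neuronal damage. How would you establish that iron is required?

Make 100 µM 2,2′-bipyridyl your main test, and read the answer from the expressing cells alone. Bipyridyl passes through membranes and can reach the iron those cells probably use. The customary choice, deferoxamine, often works against slow, drug-induced ferroptosis, but it gains entry poorly. After an acute trigger it can shield adjacent cells yet leave expressing cells unprotected, even when applied hours earlier.

1. Prepare 100 mM bipyridyl in DMSO (15.6 mg/mL), and add 1 µL per mL of medium. Use 0.1% DMSO for comparison.
2. Find out how long HT22 cells tolerate it without illumination. Cut the concentration or the imaging period if their health declines.
3. Treat before switching on the light, and keep the compound there to the end. Try a lead of half an hour to an hour, although the best timing is unknown.
4. Set up additional wells with 100 µM deferoxamine, which probes the role of extracellular iron in spread.
5. Give another set 3–5 µM ferrostatin-1 to corroborate ferroptosis, as bipyridyl also chelates other metals. Add it in advance, because a late dose may miss the expressing cells.
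6. Record which cells are fluorescent before activation, since degradation erases that label.
7. Graph the percentage dead over time for expressing and adjacent cells separately, and compare the area under each curve with its control. A whole-well count can disguise interrupted spread as incomplete protection.
8. Check that chelation has not prevented GPX4 removal, and use an illuminated construct lacking the degron to measure harm from the light itself.

Protection of expressing cells by bipyridyl supports your model even if deferoxamine does nothing for them. This pattern has a small evidence base, findings differ among laboratories, and the iron's location has only been inferred. Let your own side-by-side wells establish whether it applies to HT22 cells.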